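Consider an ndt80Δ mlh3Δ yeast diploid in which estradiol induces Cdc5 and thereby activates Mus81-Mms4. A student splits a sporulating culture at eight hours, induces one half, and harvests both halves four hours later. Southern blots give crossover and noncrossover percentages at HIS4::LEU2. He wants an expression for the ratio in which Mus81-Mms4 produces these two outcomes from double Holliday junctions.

Let the enzyme resolve accumulated junctions into J units of product, a fraction p being crossovers. We want p/(1 − p).

Because breaks continue during arrest, uninduced cells meanwhile gain B noncrossovers. Suppose the enzyme intercepts the young precursors of Y of these and turns a fraction q into crossovers. Induced cells then gain pJ + qY crossovers and (1 − p)J + B − qY noncrossovers. Neglecting background crossovers, control subtraction gives:

Apparent ratio = (pJ + qY) / [(1 − p)J − qY].

For unbiased cleavage, this becomes (J + Y)/(J − Y), which looks entirely crossover-specific as Y approaches J. Interception is an inferred mechanism, and these blots cannot determine Y, so it must be removed experimentally.

In a REC104-FRB anchor-away strain, let junctions form until about 80–85% of cells are fully synapsed, then stop breaks with 1 µg/mL rapamycin. Wait about an hour before inducing, verifying with rapamycin alone that junctions and products plateau. Now B and Y approach zero, so within the induced culture:

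Crossover gain since induction / noncrossover gain since induction = p/(1 − p).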